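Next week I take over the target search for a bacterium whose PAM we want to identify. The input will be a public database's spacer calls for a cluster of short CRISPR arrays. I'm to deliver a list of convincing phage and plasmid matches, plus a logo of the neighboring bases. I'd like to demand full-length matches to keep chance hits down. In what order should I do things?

My full-length rule only makes sense if each query is all spacer. Annotation can leave around eight bases of repeat on every spacer, and a real target has no reason to match them. If they're on the PAM side, I'd also start reading the flank beyond the motif. A local aligner might rescue me by clipping, but my filter would throw those hits out.

I know the error exists in CRISPRCasdb for one short type I-B cluster in Leptospira interrogans serovar Lai. I also know that the same database gets serovar Copenhageni's short array right, degenerate last repeat and all. With no general error rate to go on, I have to look at my own sequences.

First, I'll pool the spacers belonging to one repeat family and count each only once. I won't take comfort from neighboring arrays agreeing, since they can share a mistake.

Second, I'll orient everything the same way, without trusting the listed directions.

Third, I'll stack the spacers by one end and then by the other. This is what mainly decides things: do nearly all of them carry the same terminal block? That would tell me bases were misassigned, though not why.

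Fourth, I'll compare both strands of the repeat with a characterized relative, if I can find one, to see whether the block fills a missing end. Should I have only one or two spacers, this becomes my main evidence.

Fifth, I'll settle the boundaries. Varied ends and a complete repeat mean no change, and a single common base isn't enough to overrule that. A shared block goes into the adjoining repeat at every spacer. One outermost repeat per array gets no block, so I'll lengthen it equally into the flanking DNA. I can't cite a comparison showing that this improves searches, but it does give me the whole repeat.

Finally, I'll run the full-length search on the settled spacers and build the logo from flanks taken at their ends.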